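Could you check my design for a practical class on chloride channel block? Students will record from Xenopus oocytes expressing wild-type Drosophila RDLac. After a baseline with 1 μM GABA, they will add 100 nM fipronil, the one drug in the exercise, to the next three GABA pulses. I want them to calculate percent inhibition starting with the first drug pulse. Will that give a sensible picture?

Yes, it will. A first response can mislead when the antagonist initially increases current, as 100 nM lotilaner does when it arrives with 1 μM GABA on unexposed RDLac. There, the first two peaks move in opposite directions. Your students are using only fipronil, which inhibits wild-type receptors from the first pulse, so the ordinary calculation applies.

Have them clamp a fresh oocyte at −80 mV and deliver five GABA applications, each lasting 30 seconds, at one-minute intervals. Once they have checked that the final responses are steady and easy to measure, they can start the three fipronil applications on the same schedule.

For each one, percent inhibition is 100 × (1 − drug peak ÷ fifth baseline peak). They can do the same calculation for the current at 30 seconds, using the baseline current at that time. Plotting these values against pulse number will show the onset of block.

Run the class as designed, and have the students read the smaller first peak as inhibition.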